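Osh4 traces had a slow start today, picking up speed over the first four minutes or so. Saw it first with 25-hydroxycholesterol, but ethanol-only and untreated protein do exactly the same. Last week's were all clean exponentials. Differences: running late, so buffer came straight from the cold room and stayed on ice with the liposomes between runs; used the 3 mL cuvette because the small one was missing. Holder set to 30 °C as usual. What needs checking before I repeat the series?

Check the temperature inside the cuvette. The sample was almost certainly still warming up: 3 mL of ice-cold buffer takes several minutes to approach 30 °C, and transfer accelerates as it does. Since untreated protein does the same, neither 25-hydroxycholesterol nor ethanol explains the lag.

- Put a probe in a mock sample prepared as today and time how long it takes to reach 30 °C. The holder display only reports the block temperature.
- Check that the stir bar is present and turning, since slow mixing in the larger cuvette is the next likeliest cause. A drop of dye should disperse within seconds.
- Confirm that protein and liposomes were scaled to the larger volume, so rates remain comparable with last week's.

Then run untreated protein once with buffer held in a 30 °C bath, letting the liposomes equilibrate in the cuvette until the baseline is flat before adding protein. Keep the protein stock on ice. A clean exponential at about last week's rate means the series can go ahead. If the lag survives warming and stirring, try a fresh protein aliquot, then fresh liposomes.

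Don't salvage rates by trimming today's first four minutes, because part of the transfer had already happened at a changing temperature.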